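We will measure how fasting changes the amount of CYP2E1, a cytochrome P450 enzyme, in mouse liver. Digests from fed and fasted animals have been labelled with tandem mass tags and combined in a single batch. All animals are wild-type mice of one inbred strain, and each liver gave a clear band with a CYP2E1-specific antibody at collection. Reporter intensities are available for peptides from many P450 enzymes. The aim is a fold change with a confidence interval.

The analysis will use standard reporter ion quantification. Extra safeguards are needed when a batch may mix samples that have a family member with samples that lack it. A negative channel can then display almost all of the protein's detected peptides, so presence must be judged against known negatives in that batch and confirmed independently. Here, every animal carries the gene and every liver is already known to contain the enzyme. No channel can be wrongly called positive, and a knockout reference is unnecessary.

We will filter identifications at a 1% false discovery rate, discard peptides shared with other P450 enzymes and apply the usual signal and isolation purity filters. Channels will be normalised for total loading. The remaining CYP2E1 peptides will be summarised into one log2 abundance per mouse.

Fed and fasted groups will be compared with Welch's t-test, using the animal as the unit of replication. The mean difference and its 95% confidence limits will be converted to fold changes. The report will note that co-isolation tends to compress ratios towards one.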